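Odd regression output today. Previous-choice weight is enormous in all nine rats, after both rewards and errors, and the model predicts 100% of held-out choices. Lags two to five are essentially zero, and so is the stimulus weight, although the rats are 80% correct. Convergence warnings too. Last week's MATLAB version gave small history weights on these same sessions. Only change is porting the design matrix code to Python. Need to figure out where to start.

My best bet is that the port has put the current choice into the lag-one column, so the model is predicting each choice from itself. That explains everything: perfect separation inflates the weight and triggers the warnings, the other regressors have nothing left to explain, and the held-out trials contain the same leak. The rats can't really be repeating every choice while scoring 80% on randomised stimuli.

I'll start by printing twenty rows of choice, outcome and the lag-one columns, taken from the exact arrays passed to the fit. If choice is coded as plus or minus one and split by outcome, the rewarded and unrewarded columns should sum to the previous row's choice. If they sum to the current row's, that's the leak.

The likeliest culprit is a loop over range(5), which gives lags zero to four where MATLAB's 1:5 gave one to five. The fix is range(1, 6), or shift(k) within each rat and session. Next is a slicing mismatch, since choice[1:] must be paired with choice[:-1]. If the columns look right when built, I'll check whether pandas realigns the slices by index on assignment, which silently undoes the shift. If I build history by convolution, the kernel must exclude lag zero.

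Should none of that show it, I'll export MATLAB's design matrix and response vector for one session and compare them with Python's, element by element. Fitting the MATLAB matrix in Python will separate construction from fitting. Scikit-learn applies an L2 penalty by default, so I need that off to match glmfit. Adding regularisation or iterations to silence the warnings would only hide the bug.

Once it's fixed, the stimulus weight should return, history weights should match last week's, and held-out accuracy should be around 80%. I'll keep that session as a regression test, and check that lags never cross session boundaries and that missed trials are handled the same way in both versions.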